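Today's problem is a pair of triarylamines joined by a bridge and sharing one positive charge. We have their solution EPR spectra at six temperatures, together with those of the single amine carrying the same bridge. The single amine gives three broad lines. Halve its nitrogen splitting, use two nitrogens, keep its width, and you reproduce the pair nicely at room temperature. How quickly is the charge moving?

You may want to answer, "Too fast to measure, and only nitrogen matters." Neither follows. Those broad lines conceal protons. Hopping narrows their contribution by up to √2 while adding broadening of its own, so the effects can cancel, and a nitrogen-only exchange model can still fail.

Measure the protons by frozen-solution ENDOR, then let the largest isotropic couplings exchange with the nitrogen. Using that model without hopping, refit the monomer's leftover width at every temperature. Freeze it, then fit the rate. The cancellation is a theoretical inference, so try omitting the protons and compare.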